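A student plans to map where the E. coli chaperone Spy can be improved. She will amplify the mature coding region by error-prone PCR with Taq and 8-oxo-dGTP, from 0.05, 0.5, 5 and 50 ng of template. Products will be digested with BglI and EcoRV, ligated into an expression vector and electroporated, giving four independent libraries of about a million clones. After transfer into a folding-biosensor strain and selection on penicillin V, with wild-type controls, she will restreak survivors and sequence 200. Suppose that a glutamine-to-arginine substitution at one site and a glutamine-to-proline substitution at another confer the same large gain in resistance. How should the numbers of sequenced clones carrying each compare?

Equal resistance should give the two variants similar survival, so their counts will depend on how often each was made. Glutamine is CAA or CAG. Arginine requires A-to-G at the middle position, while proline requires A-to-C. Taq alone favours the first change, but 8-oxo-dGTP pairs with template A and specifically drives A:T-to-C:G transversions. It therefore makes the proline codon directly, leaving arginine mostly to Taq's background errors.

We can put rough numbers on that. Taq makes around one error per 10,000 bases per doubling, or fewer, so over 10–15 doublings a particular A-to-G change might reach a few copies per 10,000 molecules. If the analogue adds one to three mutations across about 400 bases, concentrated on some 200 A:T pairs, a particular A-to-C change reaches roughly 50–150 per 10,000. Extra damaging mutations will remove some clones of both kinds, but the gap is plausibly tenfold or more, depending on analogue dose and sequence context.

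You might hope that the large libraries would even this out. A million clones should contain both variants, perhaps hundreds of arginine clones against thousands of proline clones, but selection preserves that ratio and sequencing 200 merely samples it. Changing the template amount mainly alters mutation load, with the same bias in all four libraries. Nor should template scarcity cause large jackpots, since even 0.05 ng of a typical plasmid is about ten million molecules.

You should expect glutamine-to-proline clones to greatly outnumber glutamine-to-arginine clones, roughly by an order of magnitude or more, and arginine could appear once or not at all. She shouldn't read recovery frequency as the size of the benefit, or absence as evidence that a site cannot be improved. She can sequence the unselected libraries to calculate enrichment and compare remade single mutants by MIC. For a fuller map, she should add dPTP to supply transitions or use codon saturation mutagenesis.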